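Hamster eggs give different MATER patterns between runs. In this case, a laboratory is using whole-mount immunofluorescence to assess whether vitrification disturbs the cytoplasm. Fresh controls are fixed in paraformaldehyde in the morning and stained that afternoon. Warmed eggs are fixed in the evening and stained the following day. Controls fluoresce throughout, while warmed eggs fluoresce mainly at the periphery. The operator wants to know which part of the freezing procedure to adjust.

**Likely cause:** Suspect the staining schedule first, since only the warmed eggs waited. In mouse oocytes, a night between paraformaldehyde fixation and staining can create a false peripheral ring of MATER or PADI6. It resembles poor penetration, but overnight antibody incubation also produces it, and stronger permeabilization does not remove it.

**Remedy:** Leave the freezing procedure unchanged for now. Take both groups directly from fixation through permeabilization and brief blocking washes into primary antibody for one hour at room temperature. Wash, apply secondary for an hour, wash, and mount. On late runs, complete the primary before leaving eggs in buffer at 4 °C.

**Verification:** Findings differ between laboratories, and hamster eggs may behave differently from mouse eggs. Split some fixed, unfrozen eggs between immediate and next-day staining. Calculate mean cortical intensity divided by mean interior intensity in unsaturated equatorial images. If delay alone raises this value, the original comparison is confounded. If warmed eggs retain a ring with prompt staining, confirm it in sections before blaming vitrification.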